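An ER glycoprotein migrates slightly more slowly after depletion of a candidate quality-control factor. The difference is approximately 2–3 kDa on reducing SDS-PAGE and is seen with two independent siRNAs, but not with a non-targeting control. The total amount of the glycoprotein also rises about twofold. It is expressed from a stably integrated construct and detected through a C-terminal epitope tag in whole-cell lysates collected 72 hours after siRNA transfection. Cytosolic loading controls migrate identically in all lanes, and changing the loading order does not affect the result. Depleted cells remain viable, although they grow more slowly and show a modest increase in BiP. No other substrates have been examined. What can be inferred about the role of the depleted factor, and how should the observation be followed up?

The factor affects the glycoprotein's abundance and probably its modification, but a direct quality-control role is not established. The best working hypothesis is reduced mannose trimming with slower ER-associated degradation, although 2 to 3 kDa would require several glycans. An uncleaved signal peptide adds similar mass, so check whether your protein's is normally cleaved slowly. Golgi processing, increased glycan occupancy and indirect effects of ER stress remain plausible.

1. Start with Endo H and PNGase F digests. If both abolish the difference, it lies in high-mannose glycan size or number. If only PNGase F does, suspect Golgi processing. Persistence after complete digestion suggests O-glycosylation, another modification or a retained signal peptide, best resolved by mass spectrometry.

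2. Treat control and depleted cells with kifunensine, about 10 µM overnight. Matching mobility with no additive effect supports a trimming defect, which glycan profiling can confirm. Check that PNGase F removes the drug's shift too, since prolonged treatment might further delay an already slow signal cleavage, though this is unproven.

3. Measure turnover by pulse-chase or a cycloheximide chase over 0 to 8 hours, and check transgene mRNA, since increased synthesis could explain the accumulation.

4. Sample at 24, 48 and 72 hours, monitoring XBP1 splicing. A shift preceding stress favours a direct effect.

5. Rescue with an siRNA-resistant construct, then test an endogenous glycoprotein and compare the degradation substrate NHK with nonglycosylated NHK-QQQ.

Rescuable stabilisation before stress develops, together with co-immunoprecipitation, would make a good case for direct involvement.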